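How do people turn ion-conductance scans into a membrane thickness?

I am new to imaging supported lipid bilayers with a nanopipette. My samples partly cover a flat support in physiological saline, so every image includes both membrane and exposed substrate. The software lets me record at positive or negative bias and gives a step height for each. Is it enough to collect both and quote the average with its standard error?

That average can miss the thickness by several nanometres while showing a reassuringly small error bar. A nearly neutral membrane on a strongly charged support comes out too thick.

The instrument records h(V) = t + d(σ_membrane, V) − d(σ_support, V), where t is thickness, d is the tip-to-surface gap and σ is effective charge density. The gap narrows as charge moves away from zero in either direction, so an error survives averaging.

The easiest remedy is to measure from one bilayer to another stacked on it, where equal charges give equal gaps. For height above the support itself, use atomic force microscopy (AFM) at about 100 pN, or do the following.

1. In 150 mM NaCl, scan the same region at +100 and −100 mV with a 99% setpoint. Pause 2–5 minutes after changing bias.
2. Subtract the levelled, aligned images. The distance between histogram peaks is Δh = h(−100) − h(+100). Stacked steps should disappear.
3. Multiply Δh in nm by 5.8 to estimate σ_membrane − σ_support in mC/m². This holds for those conditions and inner radii of 10–50 nm.
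4. Build d(σ, V) from axisymmetric Poisson–Nernst–Planck approach curves covering ±50 mC/m², resolving the Debye length near surfaces. Typical inputs are radii of 15 nm inside and 30 nm outside, a 3° half-angle and −25 mC/m² on the wall, but substitute your own geometry.
5. Rapidly repeat approach curves over exposed support at each bias. Match their gap difference to the simulation to get σ_support, and hence σ_membrane.
6. Solve for t = h(V) − d(σ_membrane, V) + d(σ_support, V), and publish both uncorrected heights too.

The result is an estimate, supported only by limited work on gel-phase lipids on mica with continuous feedback. Hopping mode is untested. Verify it against AFM or a stacked step, since the corrected polarities are almost bound to agree. A uniformly charged sample needs no correction.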